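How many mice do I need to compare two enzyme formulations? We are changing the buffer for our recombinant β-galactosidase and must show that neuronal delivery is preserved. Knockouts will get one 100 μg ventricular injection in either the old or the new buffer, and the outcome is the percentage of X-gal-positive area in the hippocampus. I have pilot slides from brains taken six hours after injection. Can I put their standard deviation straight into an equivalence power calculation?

Those slides will give you the variance of the wrong signal. Six hours after injection, the blue area is largely perivascular. Hippocampal neurons take approximately two days to stain, so even an overnight wait is too short. Your buffers could appear equivalent without your having measured neuronal delivery from either one.

Run a fresh pilot with collection at 48 hours. Include a few animals per buffer at 72 to 96 hours, because the evidence for this schedule is slim and arrival could be slower in your hands. The enzyme is long-lived in cultured cells, so fading is probably the lesser risk. If you see only vascular color, extend the interval before blaming the buffer.

Also restrict your measurement to neuronal layers such as CA3, masking out vessels. Set the threshold with untreated knockouts and check the anatomy against wild types.

Choose one interval, no shorter than 48 hours, at which the old formulation clearly stains neurons. Use the between-mouse standard deviation from that interval, together with your prespecified equivalence margin, to calculate group size.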